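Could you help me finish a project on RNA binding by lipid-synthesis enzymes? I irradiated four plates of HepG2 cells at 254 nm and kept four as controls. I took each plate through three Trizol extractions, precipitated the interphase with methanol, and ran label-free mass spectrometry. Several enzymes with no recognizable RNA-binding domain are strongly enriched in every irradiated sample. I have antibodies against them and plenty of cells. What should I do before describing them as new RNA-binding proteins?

For now, call them UV-enriched candidates. An interphase containing crosslinked complexes also retains more free protein, so your control plates underestimate the background. Every replicate shares this bias, and further extractions will not eliminate it. Steps 1 and 6 below matter most.

1. Grow light and heavy SILAC cultures, irradiate one, and combine equal amounts before adding Trizol. Free protein from both will then be carried along equally.

2. Replace the methanol precipitation, which also collects free protein. Emulsify the guanidinium-phenol suspension with chloroform and add lithium chloride in isopropanol. Alternate gentle inversion with one-minute rests at least five times, then vortex, pellet, and rinse with 95% methanol. Deplete DNA and repeat, adjusting conditions to keep RNA while minimizing RNase-insensitive protein.

3. From each protein's irradiated (CL) and unirradiated (nCL) intensities, calculate its bound-to-free ratio, S/N = (CL − nCL)/(2 × nCL). Its bound fraction is (CL − nCL)/(CL + nCL). Neither formula applies to your existing runs or measures occupancy in cells.

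4. Estimate purity by summing CL − nCL over all proteins and dividing by total intensity. Roughly 90% is attainable.

5. Rank your enzymes beside established binders by both S/N and abundance. Distrust scarce proteins and those with S/N below 1, however significant. Require S/N above 3 for any later comparison between conditions.

6. Before adding protease, run equal aliquots with and without RNase on SDS-PAGE and immunoblot. Attached RNA slows a protein, so digestion should strengthen the band at its normal mass. Here S/N = (treated − untreated)/untreated. Include unirradiated material, nucleolin as a positive control, and β-tubulin as a negative control, and confirm digestion with an RNA stain.

Claim binding only for enzymes that shift. Equal bands indicate mostly free protein, but an unchanged or missing band can conceal rare or poorly crosslinked complexes. Those enzymes need an independent in-cell assay.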